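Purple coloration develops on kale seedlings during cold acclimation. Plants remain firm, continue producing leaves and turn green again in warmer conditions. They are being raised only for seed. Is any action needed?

No action is needed. The purple is anthocyanin, a protective pigment that kale normally makes in cold, bright conditions. Firm plants that keep producing leaves and turn green again in warmth are healthy, and the color change will not harm the seed. Extra feeding would only be worth considering if they stayed purple and stunted in warm weather, which can indicate phosphorus shortage.

There is no reason to keep them warm, either, because kale needs cold to flower. For a good seed crop:

- Let plants reach a reasonable size before winter, roughly eight leaves and a stem at least pencil thick, since small seedlings respond poorly to chilling.
- Allow about 10 to 12 weeks below 10 °C, mulching or covering them during severe freezes.
- Keep at least five plants flowering together, and 20 or more to maintain a variety, because most kale sets little seed with its own pollen.
- Separate them from flowering cabbage, broccoli and other kales by about 800 m, or cage them with pollinators. Siberian and Red Russian types cross with rutabaga and oilseed rape instead.

Stake the flower stalks in spring, cut them when most pods are tan, and finish drying them on a sheet, as ripe pods shatter easily.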